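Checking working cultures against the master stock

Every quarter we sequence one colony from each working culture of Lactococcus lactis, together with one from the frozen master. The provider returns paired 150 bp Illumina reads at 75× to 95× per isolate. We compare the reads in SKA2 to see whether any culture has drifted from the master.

1. Check depth first. Below about 30×, SKA2's default minimum k-mer count of 5 discards real SNPs, often most of them near 20×, and the threshold should be chosen with `ska cov`. Our shallowest isolate has 75×, so true k-mers clear the default comfortably.
2. Run `ska build` with the default count, because at this depth it removes errors while sparing real variants.
3. Run `ska distance` and read the SNP counts as usual, since they need no adjustment for depth.
4. Record the depth and settings so that quarters can be compared.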